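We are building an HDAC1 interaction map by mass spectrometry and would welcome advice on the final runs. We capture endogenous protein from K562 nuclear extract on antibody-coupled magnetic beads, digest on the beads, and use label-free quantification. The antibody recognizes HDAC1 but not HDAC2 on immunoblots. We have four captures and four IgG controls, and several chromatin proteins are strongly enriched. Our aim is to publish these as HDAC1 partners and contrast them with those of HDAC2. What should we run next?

Spend the instrument time on identical captures from HDAC1-knockout extract. Your beads may bind native HDAC2 despite the immunoblot, and its partners would then be enriched over IgG just as convincingly as HDAC1's.

1. Run wild-type and knockout samples together, each with input, IgG and antibody capture.
2. Quantify HDAC1 and HDAC2 using only peptides unique to each. Look for HDAC2 on the beads even if the input run misses it, since capture concentrates proteins.
3. Judge cross-capture from the knockout. These paralogs occupy shared complexes, so HDAC2 in a wild-type capture is ambiguous.
4. Call a candidate's recovery HDAC1-dependent when it and HDAC2 fall to background in the knockout capture while remaining in that input.
5. If both stay enriched, mark the paralog as unresolved. The candidate could associate with either or both.
6. Compare input HDAC2 levels, since compensation could inflate capture in the knockout.

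For unresolved candidates, capture tagged HDAC1 and HDAC2 separately at comparable expression. None of these measurements establishes direct binding.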